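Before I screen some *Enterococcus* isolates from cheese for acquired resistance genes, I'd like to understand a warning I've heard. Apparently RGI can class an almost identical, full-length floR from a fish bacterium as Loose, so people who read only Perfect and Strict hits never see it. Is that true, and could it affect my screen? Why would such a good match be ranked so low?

Yes, it's true. The online RGI of 2023–2024 does this to a floR variant in florfenicol-resistant *Flavobacterium psychrophilum*. The boundary between Strict and Loose is a bitscore set for each gene. For floR it is 750, and the variant comes in about 1% lower even with around 99% protein identity. It therefore shares a category with remote matches, and disappears when that category is hidden and nudging to Strict is off. ResFinder shows it as an imperfect match.

Your enterococcal genes have their own cutoffs, so a similar miss is a possibility to check for. Try your settings on known carriers of the variants that matter most. Wherever they are recovered, Perfect and Strict output is enough for those variants.

For the rest, add `--include_loose` to `rgi main`. A reasonable opening guess for filters is 80% identity or better and 80–120% of reference length. Verify that most of the reference is aligned, see how narrowly the score failed, and compare with ResFinder and any susceptibility data. Do that before listing any of those genes as undetected in your cheese isolates.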